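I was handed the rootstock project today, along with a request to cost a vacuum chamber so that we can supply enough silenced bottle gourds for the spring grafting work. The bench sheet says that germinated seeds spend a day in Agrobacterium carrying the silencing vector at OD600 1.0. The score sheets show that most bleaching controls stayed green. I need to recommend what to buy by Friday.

Before pricing anything, I should question that 1.0. It is a leaf infiltration density, and over a whole day it can cut silencing to around a quarter of what a thinner suspension gives. We may need no equipment at all.

I will dilute to 0.4, taking final volume × 0.4 / stock OD600 of stock, and soak for one day without vacuum, surfactant or cysteine. That optimum is not firmly established, so I will also run replicates at 0.2, 0.6, 0.8 and 1.0. The purchase can wait until I have counted usable bleached seedlings per seed at three weeks.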